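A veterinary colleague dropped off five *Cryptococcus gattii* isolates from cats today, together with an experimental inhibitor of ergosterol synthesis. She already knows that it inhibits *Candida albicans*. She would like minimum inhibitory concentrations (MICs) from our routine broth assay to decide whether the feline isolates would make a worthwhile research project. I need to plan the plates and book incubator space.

I should book two incubators, one with air and one with 5% CO2. Our routine uses only air, and in the related *C. neoformans* that can hide membrane-directed activity that appears at tissue levels of CO2. The evidence covers few compounds and I cannot assume it carries over to *C. gattii*, so I will measure it.

Each isolate gets duplicate twofold series in RPMI 1640 with 165 mM MOPS, pH 7, free of serum and Tween 80. A single suspension will supply both plates at 1,000 cells/mL in 200 µL wells. They go under permeable covers for 72 hours, with both incubators set to 35°C and fluconazole alongside.

After checking pH and control growth, I will score complete inhibition against untreated wells from the same incubator. If air MIC over CO2 MIC repeatedly comes to at least four, I will call it a shift.

She gets both numbers, labeled for research use. CO2 potency close to that against *Candida* would support the project, while two negative results would argue against it.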